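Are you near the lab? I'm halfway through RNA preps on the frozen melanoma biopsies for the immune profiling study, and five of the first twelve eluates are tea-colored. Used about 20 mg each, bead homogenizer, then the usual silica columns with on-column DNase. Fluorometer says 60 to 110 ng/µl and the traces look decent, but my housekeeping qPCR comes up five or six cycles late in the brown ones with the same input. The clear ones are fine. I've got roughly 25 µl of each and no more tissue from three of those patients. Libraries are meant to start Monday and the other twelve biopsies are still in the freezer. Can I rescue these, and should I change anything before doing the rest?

Yes, they're probably rescuable. The brown is almost certainly melanin, which follows RNA through silica columns and inhibits reverse transcriptase and polymerase.

1. Dilute 1 µl of a brown RNA and a clear control tenfold, then repeat the RT and qPCR. The control should come up about 3.3 cycles later. A much smaller shift, or an earlier signal, confirms inhibition.

2. Try a Zymo OneStep PCR Inhibitor Removal column on a sample with tissue to spare, first bringing it to 50 µl with RNase-free water. Another ordinary silica cleanup often leaves pigment behind.

3. Requantify and repeat the qPCR. If it's within a cycle or two of the clear samples, clean half of each irreplaceable eluate. You have about 1.5 to 2.7 µg each, so half should cover most library kits.

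4. If inhibition persists, try CTAB-urea precipitation, accepting some loss, or use your library kit's lowest input. BSA can help qPCR, but leave it out of these checks because it masks carryover.

For the remaining twelve, use about 10 mg of dark tissue, save the rest, and spin the lysate hard to pellet pigment before loading. Try two first. Once the cleanup works, put all 24 through it so that processing doesn't track pigmentation.

Order the columns today, and if they miss Monday, hold the whole library batch.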